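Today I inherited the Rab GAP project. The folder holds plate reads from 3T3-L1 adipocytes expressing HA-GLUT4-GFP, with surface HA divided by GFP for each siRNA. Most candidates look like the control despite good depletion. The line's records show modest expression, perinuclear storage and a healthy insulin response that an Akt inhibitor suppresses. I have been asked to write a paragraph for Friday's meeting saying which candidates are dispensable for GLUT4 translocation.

What would let me say "dispensable"? I would need to know that this readout moves when a necessary gene is depleted, and the records never test that. Even matching native expression doubles the GLUT4 in the cell. The tags, promoter or normalisation could matter too. Reporter blunting has only been shown directly for one construct, with its cause unresolved, so I have to check ours.

First I will thaw the parental cells and differentiate them beside the reporter line. Both get non-targeting siRNA and about ten benchmark knockdowns, among them Rab10, Stx6, Stx16, Vps45 and Trarg1, with blots to show matched depletion. Akt1/2 and Tbc1d4 are too unpredictable to anchor the set.

Then I will stimulate for 20 minutes with no insulin, 0.5 nM or 100 nM, keeping bicarbonate in the medium.

For native GLUT4, I need LM048 on chilled, living parental cells in glucose-free buffer, with fixation afterwards. It depends on conformation and binds nonspecifically inside permeabilised cells. Insulin should raise staining about fivefold, and GLUT4 siRNA should lower it. Failing that, I will fractionate plasma membranes and support the result with glucose uptake.

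The reporter wells get anti-HA, and both lines get a surface transferrin receptor stain. I want surface and total GLUT4 recorded separately, since our HA/GFP ratio could cancel out protein loss.

Each signal is divided by its own non-targeting control. I will then regress reporter-line values on parental values, separately by cargo and dose. A GLUT4 slope near one, with scatter no worse than replicate noise, qualifies the line. Flat GLUT4 beside a receptor slope near one implicates the construct, and no correction factor will mend that. Two flat slopes send me back to transfection and noise.

Whatever happens, our priority candidates get retested in parental cells. On Friday I will say only that the reporter was unaffected.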